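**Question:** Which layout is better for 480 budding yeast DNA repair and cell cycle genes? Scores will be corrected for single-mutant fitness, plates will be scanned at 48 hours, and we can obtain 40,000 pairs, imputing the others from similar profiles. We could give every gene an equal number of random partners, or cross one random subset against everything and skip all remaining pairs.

**Best answer:** Slow growers posing as interactions are the usual fear, but your fitness correction addresses that.

Consider instead the difference between data per item and data shared between items. Similarity estimates depend on the second, which falls quadratically as random sampling thins. Equal allotments don't raise its average.

At your 35% coverage, the first layout gives two genes about 58 common partners, and the second about 90. The evenhanded option therefore probably picks worse neighbors, costing you accuracy.

I'd lean toward the subset. Scattering is preferred from about 60% coverage upward, but at 50% or below a reference panel can win. As labs have had mixed outcomes, confirm this by masking a comparable dense map repeatedly both ways.

Then draw 90 genes at random and complete their profiles, including crosses within the panel, for 39,105 pairs. Use the last 900 or so on random pairs outside it, hidden from every similarity and feature calculation, to measure how well you predict the skipped block.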